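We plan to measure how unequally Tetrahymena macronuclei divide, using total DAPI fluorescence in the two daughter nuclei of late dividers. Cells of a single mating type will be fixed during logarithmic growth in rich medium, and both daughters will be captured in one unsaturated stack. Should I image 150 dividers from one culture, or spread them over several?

Variation between slides is the common worry, but it cancels when sisters are compared within one image. Before allocating replicates, I'd ask whether brightness can stand for amount, because repetition won't cure a stain that undercounts one side of a comparison. Tetrahymena offers an example: its Pdd1p heterochromatin bodies are inexplicably faint with DAPI, although strong anti-DNA antibody staining suggests that they concentrate DNA.

That discrepancy involves bodies that form in new macronuclei during conjugation. Your cells are fed and have no mating partner, so they have no such bodies, and you are comparing two portions of the same vegetative nucleus.

Go ahead with DAPI, and spread the effort over, say, five independent cultures of thirty dividers. Subtract background, divide the difference between sisters by their sum, and summarize each culture separately, using the five summaries to estimate your uncertainty.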